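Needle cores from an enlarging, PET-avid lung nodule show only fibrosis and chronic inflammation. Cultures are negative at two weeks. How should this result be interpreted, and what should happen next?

Treat this as nondiagnostic, with cancer still the leading concern. Fibrosis and chronic inflammation are common at the edge of a tumor, and they do not adequately explain growth and PET uptake. Only a specific benign diagnosis that fits the imaging, such as a hamartoma or a proven infection, would be reassuring, and even infection can coexist with cancer. I would arrange more tissue within the next few weeks.

The likeliest explanation is that the needle missed the nodule or sampled its reactive part. Next comes granulomatous infection, which these cultures have not excluded, because mycobacteria need six to eight weeks and some fungi four or more. Organizing pneumonia and other inflammatory lesions, including IgG4-related disease, are possible but should be accepted only on convincing histology.

The quickest check is to compare the needle position with the PET and have the pathologist cut deeper levels. Ask for fungal and acid-fast stains, cytokeratin if there are any atypical cells, and a lymphoma workup if the infiltrate is dense. Confirm that mycobacterial and fungal cultures were actually set up, and add cryptococcal antigen and endemic fungal serology according to exposure.

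Then take it to the multidisciplinary meeting with lung function results. For a fit patient with a resectable peripheral nodule and no suspicious nodes, I would favor thoracoscopic wedge resection with frozen section, proceeding to definitive resection if malignant. Repeat needle biopsy is better if the first clearly missed, infection remains likely or surgery is risky. Aim at the most avid part, take several cores, use on-site cytology if available, and send fresh tissue for culture, with PCR if tuberculosis is plausible. Before withdrawing, aspirate through the introducer and send some in formalin for a cell block, which can catch tumor the cores miss. If nodes are enlarged or avid, start with EBUS, which can diagnose and stage together.

Do not wait for final cultures to book this. If further sampling is unsafe or again inconclusive in an inoperable patient, discuss empirical stereotactic radiotherapy. Surveillance, with CT in six to twelve weeks, is reasonable mainly if fresh imaging shows shrinkage or the patient declines intervention.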